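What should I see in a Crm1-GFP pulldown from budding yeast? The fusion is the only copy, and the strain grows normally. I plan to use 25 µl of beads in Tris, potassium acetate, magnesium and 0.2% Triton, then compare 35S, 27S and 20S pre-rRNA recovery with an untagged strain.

Most people would question the tag, but Crm1 is essential, so normal growth shows that your fusion functions. I would look at the long soak before detection, since solutions that open cells can also carry off lightly attached material. In Toxoplasma staining, continuous mild detergent removes a protein from the rim of older cysts, making it seem to have moved inward.

Your vulnerable material is whatever Crm1 holds, and you could get blank lanes that suggest it holds nothing. Although fine for assembly factors, that buffer can lose every pre-rRNA, including nucleolar 35S.

Here the cause is unknown, and replacing only the detergent may fail. Dilute a low-salt HEPES extract threefold into 25 mM sodium phosphate (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM vanadate, with protease and RNase inhibitors. Keep NP-40 at 0.2% through binding and four washes. All three RNAs should then be enriched, with no Ran supplement.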